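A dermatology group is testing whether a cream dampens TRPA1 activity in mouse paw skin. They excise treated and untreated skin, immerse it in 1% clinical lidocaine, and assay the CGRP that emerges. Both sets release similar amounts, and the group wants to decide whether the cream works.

Let untreated release be T + B, where T requires the channel and B does not. Perfect inhibition leaves the fraction B/(T + B), which approaches one when B dominates.

In mouse sciatic nerve, B is tiny at 10 mM. By 30 mM, total normal release shrinks and channel-independent release, partly driven by stored calcium, conceals channel loss. A 1% solution is about 37 mM, so this result cannot condemn the cream.

Skin needs its own calibration. Start at 10 mM, verify that TRPA1-knockout skin barely responds, and then repeat the baseline-subtracted comparison.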